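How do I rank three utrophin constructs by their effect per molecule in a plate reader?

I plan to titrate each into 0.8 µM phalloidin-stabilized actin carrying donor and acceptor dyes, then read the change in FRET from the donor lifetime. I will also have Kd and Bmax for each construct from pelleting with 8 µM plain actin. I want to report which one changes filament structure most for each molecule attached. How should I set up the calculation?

Measure how much of each construct binds to the actin you will put in the wells: 0.8 µM, with both dyes and phalloidin, in the same buffer and at the reader's temperature.

Calculating this from your 8 µM constants can give the wrong answer. The C0–C1 fragment of cardiac myosin-binding protein C binds dilute, labeled, stabilized actin at about half the level predicted from more concentrated, untreated actin, for unknown reasons. Its longer relative follows the prediction over its effective range, so one construct cannot vouch for another. Whether utrophin has this problem is open, and these steps will tell you.

1. Cosediment all three constructs under the plate conditions, covering the whole FRET titration.

2. Increase the volume to keep the pellets measurable. At 0.8 µM, 250 µl holds as much actin as 25 µl at 8 µM.

3. Calculate occupancy as moles of construct in the pellet divided by moles of pelleted actin, after subtracting construct that sediments without actin.

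4. If you work near physiological pH, check for bundling, which some actin binders cause at high binding ratios.

5. Plot the FRET change against measured occupancy. Compare constructs at equal occupancy, and use this axis for any cooperativity fit.

6. Overlay the prediction, Bmax × L/(Kd + L), where L is free construct, on the measured binding curve. Wherever they disagree, recalculate any effects per molecule based on the prediction.

If you overestimate one construct's occupancy twofold, it will look half as effective as it is, which could reverse your ranking. Don't count on a ligand-depletion correction to remove such a shortfall, because ignoring depletion in the original fit errs the other way. Don't simply halve your predictions either, since twofold is not a general factor.

Rank the constructs on measured occupancy, and extrapolate only for a construct and range where the two curves agree.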